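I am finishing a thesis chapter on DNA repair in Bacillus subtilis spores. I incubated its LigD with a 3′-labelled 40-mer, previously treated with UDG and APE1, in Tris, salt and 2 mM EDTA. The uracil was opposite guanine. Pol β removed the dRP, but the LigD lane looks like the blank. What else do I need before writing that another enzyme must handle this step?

That conclusion would mistake blocked synthesis for a missing lyase. Your LigD releases dRP detectably only after the one-nucleotide gap is filled, a step Pol β can skip. Release itself is metal-independent, but filling requires metal and nucleotide.

Repeat without excess EDTA, using 0.6 mM MnCl₂ alone, with 10 µM dCTP, and with 10 µM CTP. Score adenylated and alkali-resistant sealed strands alongside the 5′-phosphate product. To test metal-free release, use UDG on a fully paired nick bearing an extra, dangling, 5′-phosphorylated deoxyuridine, which leaves nothing to fill.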